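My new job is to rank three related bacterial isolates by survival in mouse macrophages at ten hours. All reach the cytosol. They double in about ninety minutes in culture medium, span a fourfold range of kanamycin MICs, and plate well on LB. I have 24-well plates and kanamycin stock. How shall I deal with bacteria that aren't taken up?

Whatever I use must act outside the cells and spare the inside for the whole run. That separation gets less trustworthy with time, because cells keep swallowing their medium.

The habitual maintenance dose is therefore risky. Even 20 µg/ml kanamycin can reduce intracellular counts over seven hours, probably after pinocytosis. My survival ranking might just reproduce the MIC ranking.

I'll run kill curves in culture medium and pick the lowest dose that clears all three within two hours. After an hour's infection and three washes, I'll apply it for two hours, then wash with three 1 ml changes of warm drug-free medium. Baseline wells get lysed, and the others get 500 µl without antibiotics. Since stragglers could multiply, I'll plate supernatants at three, six, eight and ten hours, and shorten the run if their counts become substantial beside the lysates.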